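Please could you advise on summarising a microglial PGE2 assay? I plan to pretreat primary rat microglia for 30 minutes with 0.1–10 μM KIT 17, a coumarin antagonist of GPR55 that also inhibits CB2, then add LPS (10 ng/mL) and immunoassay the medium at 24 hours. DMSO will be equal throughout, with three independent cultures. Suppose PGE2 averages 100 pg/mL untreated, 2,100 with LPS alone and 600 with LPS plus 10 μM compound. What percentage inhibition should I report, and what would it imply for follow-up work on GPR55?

LPS raises PGE2 by 2,000 pg/mL above baseline, and the compound leaves a rise of 500 pg/mL. The reduction is therefore 1,500 out of 2,000, or 75% of the induced response. Without baseline subtraction, it is 1,500 out of 2,100, or about 71%.

One concern is whether the measurement saturates. A concentration of 2,100 pg/mL, roughly 6 nM, may exceed the working range of some immunoassays, which would distort the percentage. A routine fivefold or tenfold dilution of the stimulated samples resolves this, and the 3.5-fold difference is far larger than ordinary assay error.

Another possibility is inhibition of endocannabinoid enzymes. Monoacylglycerol lipase, for example, releases arachidonate that can feed prostaglandin synthesis. To explain the whole effect, that route would have to supply at least three quarters of the induced PGE2 and be almost completely blocked. Cytosolic phospholipase A2 provides a major alternative supply in activated cells, and nothing given indicates that KIT 17 inhibits the lipase. This is therefore an unlikely sole explanation, and it would not change the measured percentage.

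The known CB2 activity matters more for attribution. At 10 μM, a receptor with an inhibition constant of roughly 1 μM would be about 90% occupied, ignoring protein binding and competing ligand, so selectivity cannot be assumed. CB2 activation is usually anti-inflammatory, making simple blockade a less obvious cause of suppression, but a contribution remains possible.

The result should be reported as 75% inhibition of LPS-induced PGE2 release at 10 μM, calculated within each culture against its own controls and then averaged. With viability preserved, it justifies following up GPR55 without establishing it as the target. The most informative next step is to test whether GPR55 knockdown or knockout removes the compound's effect, alongside an unrelated GPR55 antagonist and a selective CB2 antagonist.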